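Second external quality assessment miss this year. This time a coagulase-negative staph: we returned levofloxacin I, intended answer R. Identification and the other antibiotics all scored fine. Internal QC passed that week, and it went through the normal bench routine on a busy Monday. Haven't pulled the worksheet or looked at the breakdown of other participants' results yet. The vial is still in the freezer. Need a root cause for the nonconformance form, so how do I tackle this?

Pull the worksheet and the participant breakdown first, because you can't name a root cause yet. My bet is a result near the breakpoint or a problem with how the category was assigned, neither of which routine QC would catch. Establish whether levofloxacin was measured or inferred, and check the raw value against what was submitted.

Assuming you use EUCAST, a measured zone just on the I side, or an MIC one dilution low, suggests borderline variation, especially if participants were split too. If the raw value was actually R, look for a transcription slip or the wrong breakpoint, since the zone cut-offs differ between S. aureus and coagulase-negative staphylococci. That calls for a corrected table or an entry check. If the I was inferred from a norfloxacin screen, check whether other screen users also missed it. That would point to a method limitation, which you fix by testing levofloxacin directly. Check the species too, since S. pettenkoferi normally gives such large norfloxacin zones (around 36 mm) that a resistant isolate can still clear the 17 mm cut-off comfortably.

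Next, subculture the vial twice, check purity, and repeat your routine method alongside a levofloxacin disc and an MIC, with S. aureus ATCC 29213 and two independent readers. A clear R by the routine method suggests an error on the day, such as a light inoculum, a misread edge or a missed resistant subpopulation, and calls for an observed competency check. A repeat I with a resistant MIC implicates the method. If the MIC also gives I, ask the provider for a fresh vial and their reference MIC, or refer the isolate.

On the form, put "under investigation" for now, then record the evidence, cause, correction and a follow-up check, such as a blind retest. Compare this with the earlier miss for a shared method or step, and review patient results if the fault is systematic. Don't blame the busy Monday without evidence. If nothing turns up, "not reproduced, no assignable cause" is a legitimate conclusion when you list what you excluded.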